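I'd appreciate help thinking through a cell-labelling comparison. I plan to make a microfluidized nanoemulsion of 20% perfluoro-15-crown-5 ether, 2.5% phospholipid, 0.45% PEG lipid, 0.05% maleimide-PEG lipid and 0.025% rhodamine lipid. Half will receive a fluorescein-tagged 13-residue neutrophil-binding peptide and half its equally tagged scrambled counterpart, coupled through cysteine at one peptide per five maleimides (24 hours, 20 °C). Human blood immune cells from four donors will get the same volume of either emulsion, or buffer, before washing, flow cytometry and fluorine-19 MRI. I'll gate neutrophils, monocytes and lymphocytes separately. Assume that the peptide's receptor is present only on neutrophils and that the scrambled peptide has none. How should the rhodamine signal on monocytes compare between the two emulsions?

Let's draw one parent emulsion splitting into two. Could the halves differ enough in size, brightness or fluorine content to mimic targeting? Those properties are set before the split, and both halves then get identical handling. Scrambling preserves the peptide's composition and essentially its charge. At one peptide per five maleimides, on a lipid present at only 0.05%, we are also decorating the surface sparsely. A substantial difference would need something like sequence-specific aggregation, which is unlikely here and easily checked by sizing both halves.

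Next we have the spare maleimides, at least four in five. Any that survive hydrolysis could react with cell thiols, but they are equally present in both preparations. They could raise the background without favouring either emulsion.

Now we turn to the monocytes. They lack the receptor, so they see two nearly equivalent PEG-coated droplets. They are phagocytic and will probably take up some of each, with PEG limiting the amount.

We should therefore expect about the same monocyte rhodamine signal with both emulsions, low but probably above buffer. The targeted emulsion's advantage should appear in the neutrophil gate.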